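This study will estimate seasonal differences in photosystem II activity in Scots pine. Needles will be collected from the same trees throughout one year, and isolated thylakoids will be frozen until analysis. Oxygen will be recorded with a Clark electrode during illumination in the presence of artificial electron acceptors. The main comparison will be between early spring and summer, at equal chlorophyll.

The primary outcome will be net oxygen yield over 60 seconds of light, starting from zero oxygen. Every assay will be purged with nitrogen, returned to zero after thylakoid addition, and sealed before illumination.

This is necessary because thawed pine thylakoids can consume oxygen in the light despite acceptors. The uptake is stronger in early spring and escapes dark correction, so measurements in air can make functional PSII appear inactive. Yields will not be interpreted as gross production, since evolved oxygen could be taken up again. Only identically purged runs will enter the seasonal comparison.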